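Swapping thymine for uracil is supposed to reveal whether a DNA-binding protein uses thymine's methyl group. Binding sometimes stays almost as tight although the methyl is important, probably because the complex settles into another shape and regains the energy elsewhere.

Likewise, deleting the bacterial enzyme DsbA should identify the proteins whose disulfide bonds it makes. In shaken flasks, some get their bonds anyway, probably through air oxidation. Both tests undervalue what was removed because they measure an end state reachable in another way.

Exercise.

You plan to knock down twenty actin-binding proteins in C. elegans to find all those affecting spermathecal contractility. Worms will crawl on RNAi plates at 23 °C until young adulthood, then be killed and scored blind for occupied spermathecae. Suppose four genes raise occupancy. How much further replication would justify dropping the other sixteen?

Solution. Emptiness is another end state with possibly two ways of reaching it. The knockdown matches the missing methyl or enzyme, while body movement may supply the alternative, as rearrangement or air probably does. Real regulators would then look dispensable. Although nobody knows how often it happens, a knockdown with normal occupancy can fail most transits in immobilized worms. Further counting won't reliably expose it.

Advance the four, and spend your replicates on movies of the sixteen. Immobilize young adults on 5% agarose with 0.05 µm polystyrene beads, and follow one early ovulation each for up to 30 minutes. A failure rate p escapes n movies with probability (1 − p)^n, so missing a 30% defect less than 5% of the time takes nine animals per gene. Extend to ten or more after any abnormality, and drop only genes whose failures and timings also match identically mounted controls.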